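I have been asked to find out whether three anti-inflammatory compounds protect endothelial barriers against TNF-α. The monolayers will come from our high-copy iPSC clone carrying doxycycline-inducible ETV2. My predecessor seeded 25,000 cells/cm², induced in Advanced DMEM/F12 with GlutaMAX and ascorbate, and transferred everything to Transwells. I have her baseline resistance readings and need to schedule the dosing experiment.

The share of cells that end up endothelial after ETV2 induction depends heavily on the base medium. Her recipe is LaSR, which can leave around two-thirds unconverted. Such patches could dominate resistance, so my compound ranking might say little about endothelium. Even mTeSR should do better, at roughly four-fifths purity, and plain DMEM/F12 should exceed nine-tenths. Insulin lowers purity, though it cannot be the whole explanation, because mTeSR contains it too.

Cell production therefore comes first. I will plate 200,000 cells/cm² on Matrigel in mTeSR with ROCK inhibitor. The next day, the almost confluent sheet starts three days in unsupplemented DMEM/F12 with 1 µg/mL doxycycline. I will lose cells, then regain them on collagen IV, replating at 30,000 cells/cm² in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.

Not every lab sees this medium effect, so I must run her medium alongside and check CD31/CD144 by flow on day 3. Dosing can wait until I have a verified, uniform monolayer.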